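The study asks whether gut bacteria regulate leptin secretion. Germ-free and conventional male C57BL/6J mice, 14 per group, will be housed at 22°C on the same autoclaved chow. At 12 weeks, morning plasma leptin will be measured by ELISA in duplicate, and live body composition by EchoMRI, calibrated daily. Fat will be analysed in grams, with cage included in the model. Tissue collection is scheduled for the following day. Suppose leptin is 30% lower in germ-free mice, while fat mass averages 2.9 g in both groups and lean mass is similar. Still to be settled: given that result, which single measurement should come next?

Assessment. Lower leptin at equal fat mass would suggest that each gram of adipose tissue secretes less, making an explant secretion assay the natural sequel. That inference depends on the groups being comparable in feeding state, leptin handling and true adiposity, since a difference in any of these could produce the same plasma result.

Recent fasting or cold lowers leptin, but diet, room temperature and morning sampling are shared. Feeding patterns could still differ somewhat, although nothing stated suggests a deficit sufficient to explain 30%. Faster renal clearance is possible but has no particular support here. Assay scatter or one unusual cage is also a weak explanation, given duplicate wells, 14 animals per group and cage in the model.

The equality of fat mass is less secure. Germ-free mice develop a greatly enlarged caecum, holding up to several grams of watery, mucus-rich material. EchoMRI assigns the whole animal's proton signal to fat, lean and free water by relaxation behaviour, without locating its source. Most caecal material should register as lean or water, but some could be assigned to fat, and daily calibration against a standard would not reveal this. Similar lean readings offer no reassurance, because gut contents could equally conceal a smaller carcass. If leptin scales roughly with adiposity, about 0.9 g of misassigned signal would account for the entire difference, and half that would materially change its interpretation. The error would fall mainly on the group already expected to be leaner.

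The next measurement should therefore be the dissected weight of the white fat depots, taking the epididymal, inguinal and retroperitoneal pads to consistent boundaries at the scheduled collection. Misclassification is a credible risk rather than an established fault, but confidence in this ordering is high, because weighing bypasses the caecum and needs no additional animals. Proportionately lighter pads would point to reduced adiposity, whereas matching pads would make altered secretion per gram the leading explanation.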